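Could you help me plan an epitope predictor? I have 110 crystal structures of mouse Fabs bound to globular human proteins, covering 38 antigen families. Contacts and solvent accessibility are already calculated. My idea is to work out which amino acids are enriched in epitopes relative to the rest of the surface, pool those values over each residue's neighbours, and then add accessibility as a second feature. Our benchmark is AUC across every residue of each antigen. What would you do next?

A quick run of that design would probably understate how well composition can predict epitopes. Your benchmark rewards telling surface from core, and pooled propensities draw much of their strength from that contrast. A surface-only reference removes it, and adding accessibility afterwards does not fully restore it.

Split the antigens by homology and do the following within training folds.

1. Call residues within 4 Å of the Fab epitope. Put every other residue in the background, however deeply buried.
2. Down-weight redundant sequences, add pseudocounts, and calculate L(a) = log[p_epitope(a)/p_background(a)].
3. Sum L over residues at Cα distance d up to k, weighted by 1 − 0.8d/k. Search k from 4 to 28 Å, expecting a wide radius to win.
4. Tune α in (1 − α) × sum + α × exposure. Use the negated neighbour count in the side chain's half-sphere as exposure, and expect only about 0.01 more AUC.

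Take all geometry from the biological assembly without the Fab. You can run your original design on the same folds, but adopt it only if it wins when results are paired by family.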